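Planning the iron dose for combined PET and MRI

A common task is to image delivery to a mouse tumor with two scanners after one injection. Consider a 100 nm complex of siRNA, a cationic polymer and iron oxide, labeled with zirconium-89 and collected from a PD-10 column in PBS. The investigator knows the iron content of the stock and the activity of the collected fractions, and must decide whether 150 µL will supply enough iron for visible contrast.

Base this decision on filtered material. Desalting can generate micron-scale aggregates that may carry iron into lung capillaries, and it also dilutes the stock. First put the pooled fractions through a sterile 0.22 µm PVDF membrane, which can restore the size distribution while retaining roughly 80% of the material in solution. Assay the filtrate, then calculate volume as iron dose per kilogram × body mass ÷ filtrate iron concentration, and compare it with 150 µL. Because experience is confined to one platform, confirm size, recovery and siRNA retention in a nonradioactive run.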